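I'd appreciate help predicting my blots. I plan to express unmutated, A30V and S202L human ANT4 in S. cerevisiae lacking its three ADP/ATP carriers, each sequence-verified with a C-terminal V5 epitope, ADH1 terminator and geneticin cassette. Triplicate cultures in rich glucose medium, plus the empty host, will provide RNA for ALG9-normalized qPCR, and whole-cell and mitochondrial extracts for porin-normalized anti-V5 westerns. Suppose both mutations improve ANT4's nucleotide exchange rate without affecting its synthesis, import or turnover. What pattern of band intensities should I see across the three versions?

Let's start with what sets a band's intensity. The antibody counts V5 epitopes, so we are measuring how much carrier is present, regardless of how quickly it exchanges nucleotides. With synthesis, import and turnover unchanged, we have the same amount in the cell and in its mitochondria. Any difference would have to come from the constructs or our handling.

Could the tag do more than label? A C-terminal extension might disturb a carrier's folding or activity, but V5 is only fourteen residues, the targeting information is internal, and the tail faces the intermembrane space. To distort our comparison, it would have to affect the variants differently, and we have no reason to expect that. Neither substitution touches the epitope. The terminator and geneticin cassette are likewise shared, so any effect on expression should be common to all three.

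Next we have glucose, which also represses mitochondrial biogenesis, including porin. If cultures exhausted it, better exchange could let the mutants respire and shift our denominator. Harvested at matched density in exponential growth, all three will be mainly fermenting, so that effect should be small.

Finally, extraction and heating can lose signal, since wall-digesting enzymes can carry proteases and boiling can aggregate membrane proteins. One substitution is unlikely to change either loss appreciably, and protease inhibitors with gentle warming in SDS will limit both.

So we should see a V5 band at roughly 36 kDa with about equal porin-normalized intensity for unmutated, A30V and S202L ANT4, both among the whole-cell extracts and among the mitochondrial extracts. Mitochondrial lanes should be stronger per microgram of protein, with porin enriched alongside. The empty host should show porin but no specific V5 band, and ALG9-normalized transcript levels should be similar across the three expressing strains. We would need a transport assay or respiratory growth test to see the improvement.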